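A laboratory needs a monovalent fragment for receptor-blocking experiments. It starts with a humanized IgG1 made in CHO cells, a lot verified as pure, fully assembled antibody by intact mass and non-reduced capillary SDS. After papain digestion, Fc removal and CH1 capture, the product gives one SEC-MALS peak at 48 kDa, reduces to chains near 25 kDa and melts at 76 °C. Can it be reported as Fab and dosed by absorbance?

Yes. How much these measurements establish depends on how the fragment was made.

When Fab is expressed directly from separate chains, they leave its identity open. Some humanized heavy chains escape the chaperone BiP, which normally retains unpaired CH1, and leave CHO cells bonded to each other even when light chain is available. A disulfide-linked homodimer of Fd (VH-CH1) resembles Fab in CH1 capture, SEC-MALS, gel pattern and melting temperature. Such preparations need non-reduced intact LC-MS to establish pairing.

This fragment, however, was cut from an IgG already verified as pure. Every arm contained one heavy and one light chain before digestion, and cleavage at the hinge preserves that partnership. There is no source of Fd homodimer, so the usual interpretation holds.

Inspect the gel for residual IgG and overdigestion, as with any papain digest. Then divide the blank-corrected absorbance at 280 nm by the Fab's molar extinction coefficient and the path length. Report the material as Fab and prepare the blocking series from that concentration.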